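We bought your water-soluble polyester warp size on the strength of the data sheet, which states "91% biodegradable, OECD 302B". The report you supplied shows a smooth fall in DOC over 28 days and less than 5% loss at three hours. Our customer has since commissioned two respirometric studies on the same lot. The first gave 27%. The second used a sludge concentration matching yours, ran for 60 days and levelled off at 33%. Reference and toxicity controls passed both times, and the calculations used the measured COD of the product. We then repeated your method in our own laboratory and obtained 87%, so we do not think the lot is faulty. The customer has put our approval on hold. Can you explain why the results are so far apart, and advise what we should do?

The likeliest explanation is that only about a third of the product biodegrades in these tests, while most of the remaining loss is polymer or its breakdown products transferring to the sludge. OECD 302B measures disappearance of dissolved carbon, whereas respirometry measures oxygen used to break it down. The three-hour check only catches rapid adsorption of the intact polymer, so slow adsorption, precipitation or the sticking of fragments released later can give a convincingly smooth curve.

Your 87% confirms that the removal is reproducible. The customer's controls, matched sludge concentration and 60-day plateau make toxicity, insufficient inoculum or lack of time unlikely, and carbon incorporated into biomass cannot plausibly explain so large a gap. Our result supports "91% DOC elimination", and the data sheet should not have called it "91% biodegradable".

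We suggest the following:

1. Tell the customer now that you accept their results, and stop quoting the biodegradability figure. Ask us for a corrected statement in writing to pass on.
2. Establish exactly what their approval requires. If it is elimination in wastewater treatment, which some textile schemes accept, the existing data may suffice. An OECD 303A simulation would give stronger evidence.
3. If they need the gap explained, commission one study measuring DOC and oxygen uptake or CO2 in the same vessels at 302B sludge loading, with poisoned sludge and sludge-free controls. DOC loss without sludge indicates precipitation or sticking to glass, while loss only when poisoned sludge is present indicates adsorption. Poisoned sludge can miss losses that follow partial breakdown, so also extract the live sludge for polyester and its fragments, with a spiked recovery check. Testing suspect monomers separately, particularly any sulfonated aromatic one, can help identify what persists.
4. For a quicker indication, ask whether the customer's laboratory kept its final bottle contents. Low DOC alongside 33% oxygen uptake, with polymer or fragments recoverable from the solids, would largely settle the matter.

If the requirement is substantial mineralisation, this grade is unlikely to meet it, and repeating 302B will not help. In that case, start trials of an alternative, such as a starch-based size if it suits your yarn, and obtain respirometric data on the whole formulation before committing.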